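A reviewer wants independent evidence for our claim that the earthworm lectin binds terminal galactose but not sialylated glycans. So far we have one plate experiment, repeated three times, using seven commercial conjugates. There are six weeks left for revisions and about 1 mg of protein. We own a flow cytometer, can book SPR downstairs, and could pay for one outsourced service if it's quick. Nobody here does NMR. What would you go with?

I'd use flow cytometry on cells with and without sialidase treatment. It tests both halves of your claim on natural glycans, independently of your conjugates, and should take two or three weeks.

Label about 200 µg of lectin with lactose present to protect the site, then remove the sugar thoroughly. Treat cells with a broad-specificity sialidase for an hour at 37°C, and stain on ice at 0.1 to 10 µg/ml, gating on live singlets. Binding should rise after treatment and disappear with 100 mM lactose, but not sucrose. Use Erythrina lectin to confirm galactose exposure, and SNA and Maackia to confirm sialic acid removal. Repeat on three days.

If you can borrow them, parental CHO, Lec2 (deficient in sialylation) and Lec8 (deficient in galactosylation) make an excellent set, with Lec2 expected to be brightest. CHO cells lack alpha-2,6 sialylation, so include an SNA-positive human line too.

Spend the outsourcing money on a glycan array if results are guaranteed within four weeks. It usually needs 100 to 200 µg and best supports a broad claim about sialylated glycans. I'd keep SPR as the fallback, comparing lactose with 3'- and 6'-sialyllactose over immobilized lectin, since small, weak ligands take more optimization.

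If your sialylated conjugates all share one carrier, their blanks could reflect presentation, even with good coating. Retest them on both polyacrylamide and albumin, at 4°C and your usual temperature, with a galactose conjugate and bare carrier for each.

In the revision, say "no detectable binding" and name the carriers, temperatures and linkages tested. A partly sialylated glycan may still bind through an uncapped branch.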